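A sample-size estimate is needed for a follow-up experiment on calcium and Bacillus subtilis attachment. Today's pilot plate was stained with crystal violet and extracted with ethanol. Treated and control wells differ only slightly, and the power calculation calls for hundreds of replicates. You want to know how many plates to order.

Check the effect size first. Treatment can change how much stain ethanol leaves behind, making a real difference look tiny. Extra replicates would only repeat that bias.

Drain the pilot plate and refill every well, controls included, with the same volume of 10% (v/v) acetic acid. Wait an hour, transfer the extracts, and read at 570 nm against acid. Convert both fractions to dye mass using standards in their respective solvents, then recalculate sample size from the variance and group difference of the per-well totals. The effect may still be small, but ethanol alone cannot establish that.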